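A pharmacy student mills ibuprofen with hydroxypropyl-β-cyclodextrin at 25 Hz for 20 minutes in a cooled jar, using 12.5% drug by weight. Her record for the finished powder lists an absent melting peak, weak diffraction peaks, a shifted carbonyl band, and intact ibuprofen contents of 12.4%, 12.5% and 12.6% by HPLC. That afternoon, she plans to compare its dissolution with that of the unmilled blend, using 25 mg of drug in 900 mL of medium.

**Question 1. When would the recipe be a poor guide to such a powder's strength, and is it one here?**

The recipe misleads when heat and shear at ball impacts destroy part of a low-melting or fragile drug. This can happen in a cooled jar, and thermal, diffraction and infrared results may not reveal it. Here, however, the finished powder averages 12.5% intact ibuprofen, exactly what went in. Recovery is 12.5 divided by 12.5, or 100%, and the portions agree closely. She can use the nominal loading and has no reason to change her process.

**Question 2. How should she set up and calculate the comparison?**

She divides 25 mg by 0.125 and weighs 200 mg of powder per vessel, doing the same for the unmilled blend. She runs replicate vessels with identical medium, temperature and stirring. At fixed times she withdraws samples, filters them and measures ibuprofen against standards. Concentration multiplied by vessel volume gives the dissolved mass, which she adjusts for drug removed in earlier samples. Dividing by 25 mg and multiplying by 100 gives the percentage dissolved. She plots both profiles and finishes with the routine check that dissolved and undissolved drug total about 25 mg.

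**Question 3. What may she conclude from the results?**

She can take the curves at face value. A steeper rise for the milled powder means that processing has sped up dissolution. A plateau below 100%, with the balance in the residue, means that some ibuprofen really has stayed undissolved under those conditions. The missing melting peak and weak diffraction support a largely amorphous product, and the carbonyl shift suggests that the drug's surroundings have changed. Those observations alone do not prove inclusion in the cyclodextrin cavity, but her dissolution comparison does not depend on proving it.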